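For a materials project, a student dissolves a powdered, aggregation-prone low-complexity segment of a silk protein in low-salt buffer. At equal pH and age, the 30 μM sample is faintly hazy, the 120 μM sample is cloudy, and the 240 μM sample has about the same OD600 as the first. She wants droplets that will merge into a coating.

Turbidity arises from both droplet size and number, and concentrated sticky proteins can stall as tiny, weakly scattering droplets.

**Is 240 μM barely above saturation?** No. Half that concentration is already cloudy, so the low reading may reflect arrested growth.

**How can she check?** She should dilute it twofold with identical buffer and watch for several minutes. Larger droplets and increased cloudiness would support arrest.

**Where should she seek merging?** She should image doubling concentrations, beginning where droplets first appear. Fusion may occupy a narrow range below the cloudiest sample.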